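Crossing two yeast mutants is supposed to show whether one defect aggravates the other. But one altered cell-cycle protein reportedly aggravates trouble in finishing mitosis when it carries a detection tag, and eases it without the tag. The mechanism is unknown, and testing the tag on the normal protein could miss it.

Recording from frog eggs is supposed to show whether a rhodopsin pumps ions. A fluorescent protein on its end can silence a good pump, possibly through obstruction or poor delivery, and even a small tag can do so. Both readings mistake a modified protein's behaviour for the original's.

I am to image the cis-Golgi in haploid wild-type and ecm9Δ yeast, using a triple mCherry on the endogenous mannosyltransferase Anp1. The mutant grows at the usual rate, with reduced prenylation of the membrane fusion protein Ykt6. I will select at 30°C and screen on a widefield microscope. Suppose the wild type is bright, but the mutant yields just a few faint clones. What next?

I would be stacking a label on a genetic defect, where a handicap that is harmless alone can become serious. As in the cell-cycle case, a healthy tagged wild type would not clear the tag. It probably weakens Anp1, much as the pump's tag may hinder pumping, and my rare clones might have survived through suppressors or shortened tags.

Faintness could also reflect something specific to this system. Golgi enzymes stay in place by recycling, and ecm9Δ retains less of them. I might announce missing cisternae when only the marker had gone. Shrinking the tag cannot repair that.

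So I would set those clones aside, and pass over Mnn9, which has both of Anp1's weaknesses in this mutant. I need a marker outside that pathway, and Yol107w-3×EGFP is known to be tolerated. I would build it in both strains in parallel, verify its compartment with Anp1 in the wild type, and check that putting ECM9 back reverses any difference.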